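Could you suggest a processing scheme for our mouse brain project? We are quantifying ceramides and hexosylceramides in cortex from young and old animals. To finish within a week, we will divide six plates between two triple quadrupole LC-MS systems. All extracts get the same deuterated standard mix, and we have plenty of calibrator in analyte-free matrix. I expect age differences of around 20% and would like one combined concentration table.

Plan to calibrate by both instrument and time. A shared deuterated mix cannot ensure constant response ratios, and sphingolipid slopes may wander enough over a few days to imitate or hide your expected effect. One curve per machine would miss this.

1. Randomise ages across machines and plates. Give each plate a complete calibration series and six dispersed aliquots of pooled cortex. Finish both queues with another series.
2. Model each series as R = a + bC, weighted 1/C, where R is area ratio and C is concentration. A discovery curve passes with r² above 0.99 and at least six standards within 25% of target.
3. Most importantly, match every injection to the passing curve nearest in time on its own machine, and report (R − a)/b.
4. Chart slopes and pool concentrations over time for each class, since the size and direction of drift cannot be predicted. Merge the tables once the pool shows no trend, no steps between curves or machines, and a coefficient of variation within 25%.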